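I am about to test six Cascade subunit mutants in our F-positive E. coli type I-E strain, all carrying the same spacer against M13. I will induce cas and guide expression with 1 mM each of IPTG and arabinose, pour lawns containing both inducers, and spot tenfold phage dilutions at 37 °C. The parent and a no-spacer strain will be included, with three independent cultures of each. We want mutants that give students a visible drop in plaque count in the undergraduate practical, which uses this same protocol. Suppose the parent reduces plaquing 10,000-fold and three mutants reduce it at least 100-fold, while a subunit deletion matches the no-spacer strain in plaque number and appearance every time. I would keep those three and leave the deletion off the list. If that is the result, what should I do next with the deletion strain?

A strain that plaques like the no-spacer control is what you would expect when Cascade lacks a part it needs. The useful question is whether anything in this test could have concealed protection that your students would otherwise see.

Failed induction would make a working system look inactive, but the parent's 10,000-fold reduction shows that the inducers, spacer and phage work together on these lawns. The three protective mutants show that the assay also picks up less complete defense. Loss of the F plasmid is a real hazard with M13, which needs the pilus to infect, but it would remove plaques and mimic protection. Your deletion gives the full number, so it is clearly infectable. Weak interference sometimes shows up as smaller or fainter plaques without a change in count, yet here their appearance matches too, in all three independent cultures.

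Tenfold spot dilutions could miss a small difference, and strong induction could make the strain behave differently from one with natural expression levels. It is also possible that the deletion disturbs a neighboring cas gene, or that this strain has acquired another defect. Those possibilities would matter if you wanted to publish that the subunit is essential for interference. They do not affect your choice, because the practical would use this very strain under this very protocol. A difference too slight for you to find in three cultures will not give a class a visible drop, and learning why the strain fails would not make it usable. Complementation, sequencing or a more sensitive assay would take time without changing the list.

On that result I would be confident in leaving the deletion off, and it needs no further experiments. Record it as giving no detectable protection against M13 under the practical's conditions, and leave the stock in the freezer. The no-spacer strain already gives the students their unprotected comparison, so you can go ahead and prepare the class with that strain, the parent and the three mutants you selected.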